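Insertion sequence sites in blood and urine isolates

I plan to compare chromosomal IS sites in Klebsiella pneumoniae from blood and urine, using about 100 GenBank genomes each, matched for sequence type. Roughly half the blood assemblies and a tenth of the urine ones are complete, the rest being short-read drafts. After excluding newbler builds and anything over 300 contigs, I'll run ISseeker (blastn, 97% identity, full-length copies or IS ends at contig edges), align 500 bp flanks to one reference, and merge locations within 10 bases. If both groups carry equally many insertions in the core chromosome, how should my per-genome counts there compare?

Let's draw one insertion as left flank, IS, right flank. In a complete genome we see all three together. In a short-read draft, a multicopy IS usually collapses into its own contig, and the assembly breaks on either side. If we required full-length copies, we would lose many sites, and urine, with 90% drafts against 50% for blood, would look depleted.

But what remains at the break? Most assemblers extend the unique flank a little way into the repeat, leaving an IS stub at the contig edge. Our search accepts those stubs, and in the core chromosome the adjoining 500 bp will usually map uniquely. Either flank can locate the insertion. We have also removed newbler builds, which tend to lack those stubs, and the most fragmented drafts.

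Some stubs will still be too short, and some flanks will be lost between neighbouring repeats. How much would that matter? The groups differ in draft share by 40 percentage points, so if drafts missed, say, 10% of sites, blood would recover 95% and urine 91%. That is a gap of only about 4%. A 20% urine deficit would need drafts to miss about 40% of sites, which is unlikely in core sequence. The worst tangles lie in plasmids and resistance islands, outside our comparison.

Could we instead count a broken insertion twice, once per flank? The two flanks map apart by about the length of the target-site duplication, which is ten bases or fewer for most common Klebsiella elements. Our merge therefore joins most pairs, leaving occasional exceptions such as insertions with an adjacent deletion.

So we should expect about equal per-genome counts in blood and urine, perhaps with a urine shortfall of roughly a few percent. The uneven mix of complete and draft assemblies should not create a substantial difference with this method.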